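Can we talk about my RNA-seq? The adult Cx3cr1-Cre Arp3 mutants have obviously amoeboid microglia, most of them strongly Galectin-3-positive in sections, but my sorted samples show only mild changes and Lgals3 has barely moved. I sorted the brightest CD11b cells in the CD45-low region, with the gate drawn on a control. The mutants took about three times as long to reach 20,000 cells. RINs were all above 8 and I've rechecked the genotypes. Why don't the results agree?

Your gate probably excluded the affected microglia. After developmental Arp2/3 loss, reactive cells can stay CD45-low while splitting into CD11b-high and CD11b-low populations. Taking the brightest would select the most normal cells, possibly including those that escaped recombination. The slower sort fits that.

To confirm this in your line, reopen the sort files and inspect the whole CD11b range, also checking for higher CD45 or scatter. Co-stain sections for CD11b, IBA1 and Galectin-3. Also check the reads for loss of the floxed Actr3 exons, since genotyping the mouse doesn't establish deletion in the sorted cells.

If the population is there, re-sort live, single CD45-low cells, excluding CD3, CD19, Ly6C and Ly6G. Collect CD11b-high and CD11b-low cells separately, locating background with a fluorescence-minus-one control. Don't require P2RY12 or TMEM119, which can also fall. Check Lgals3 by qPCR before sequencing.

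If it's absent, suspect loss during dissociation or Percoll, and use Lgals3 RNAscope on sections or single-nucleus sequencing.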